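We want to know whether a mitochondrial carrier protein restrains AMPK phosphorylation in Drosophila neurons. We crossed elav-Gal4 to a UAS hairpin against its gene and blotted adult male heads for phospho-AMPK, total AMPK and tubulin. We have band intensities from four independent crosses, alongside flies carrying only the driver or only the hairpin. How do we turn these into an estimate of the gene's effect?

First cross elav-Gal4 to a hairpin with no fly target, such as GFP RNAi, matching background, vector, hairpin type and insertion site. The need for it follows from how each signal arises.

Let B be baseline normalized phospho-AMPK, A the fold change from driving a hairpin, and G the fold change from losing the carrier. Treating the effects as multiplicative gives:

- Driver-only or undriven signal = B
- Driven non-targeting signal = B × A
- Knockdown signal = B × A × G

Your present comparison yields A × G. Because A can be roughly two to three in heads, a large rise can appear when G equals one. A second carrier hairpin can also contribute A, and qPCR cannot separate the factors. Instead, calculate:

A = non-targeting / driver-only

G = knockdown / non-targeting

Rear all genotypes together, run them on shared gels, and test G against one, reporting its confidence interval.

The cancellation assumes A is similar between lines. Evidence on this is thin, so also drive two or three hairpins against genes unrelated to AMPK. A rise within their spread leaves the carrier's role unresolved. One clearly above it merits confirmation with a mutant.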